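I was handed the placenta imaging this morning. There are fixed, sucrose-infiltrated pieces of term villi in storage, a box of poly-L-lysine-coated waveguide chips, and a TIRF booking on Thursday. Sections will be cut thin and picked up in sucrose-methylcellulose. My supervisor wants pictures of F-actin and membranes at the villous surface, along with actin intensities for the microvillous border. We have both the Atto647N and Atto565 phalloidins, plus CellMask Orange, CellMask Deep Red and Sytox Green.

My instinct is to put everything on one section, but that would undermine the intensities. Phalloidin plus CellMask leaves dense bright specks on these chips, whereas phalloidin by itself does not. With only about 150 nm illuminated, anything lying on the surface will shine. Could I dodge it by avoiding Atto647N, with its reputation for sticking? No, Atto565 does it too. I need to break up the pair.

So I will put neighboring sections on two chips and never let them share a drop. That costs me fine colocalization, which nobody has asked for.

First I must clear the sucrose-methylcellulose, or it will cover binding sites. I will start with PBS at 37 °C, three changes of 10 minutes. If staining varies, this is what I adjust first, perhaps trying 20 minutes at 0 °C.

One chip then gets phalloidin at roughly 1:100, and its partner gets CellMask at 1:2,000, each in PBS for 15 minutes at room temperature. After two 5-minute washes, both get Sytox Green at 1:500 for 10 minutes so that I can recognize the same villi. Then I wash twice again and mount.

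I should expect a haze on the membrane chip, because the dye attaches to the waveguide as well. DiI or DiO would do likewise. I will run light through the guide, watch an empty patch until it stops dimming, and only then acquire. That should leave me upward of five minutes of steady tissue signal.

Before measuring actin, I want to see label along the microvillous border and no specks beside the tissue.

All this rests on sparse, qualitative evidence, and neither blocking nor reversing the staining order is a proven fix. I will co-stain one spare section and view it at the same settings as my phalloidin-only one. A blank chip with both dyes would not distinguish the pairing from one dye sticking. If phalloidin alone gives specks, something else is wrong.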